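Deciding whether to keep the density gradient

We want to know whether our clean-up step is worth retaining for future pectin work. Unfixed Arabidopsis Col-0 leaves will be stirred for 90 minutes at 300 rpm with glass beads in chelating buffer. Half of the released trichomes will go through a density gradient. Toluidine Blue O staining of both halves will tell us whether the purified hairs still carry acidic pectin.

Stirred Col-0 trichomes develop this dye's colour slowly, with or without a gradient. Most look pale at five minutes despite containing pectin, which could wrongly condemn the clean-up.

1. Mix 20 µL of each suspension with 20 µL of 0.02% (w/v) aqueous dye, so that conditions match.
2. Leave both in darkness at room temperature for the same time, at least an hour, so that colour develops.
3. Compare under brightfield, because pink-purple shows that acidic pectin is present, though not its amount. If both halves are mostly coloured, keep the gradient.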